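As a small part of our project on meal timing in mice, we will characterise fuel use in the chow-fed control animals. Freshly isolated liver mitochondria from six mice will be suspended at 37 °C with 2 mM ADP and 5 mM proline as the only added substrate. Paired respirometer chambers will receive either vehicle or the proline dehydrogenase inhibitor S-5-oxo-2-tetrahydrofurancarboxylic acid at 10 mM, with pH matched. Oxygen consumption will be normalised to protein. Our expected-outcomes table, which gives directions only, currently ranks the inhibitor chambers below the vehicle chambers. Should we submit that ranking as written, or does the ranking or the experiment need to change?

The ranking depends first on whether proline alone supports enough respiration for an inhibitor to lower it. Liver is well supplied with proline dehydrogenase, which passes electrons from its flavin to ubiquinone, so the first oxidation consumes oxygen without malate or any other partner. Onward conversion to glutamate supplies NADH as well. I would expect a modest rate compared with succinate, but with 2 mM ADP in an ordinary phosphate-containing medium it should be measurable.

The next concern is competition. The inhibitor is a reversible proline analogue, and 5 mM substrate will offer the enzyme some protection. However, the enzyme's Michaelis constant for proline is itself in the millimolar range, and the inhibitor is present at twice the substrate concentration. Competition or slow entry into the matrix could leave inhibition incomplete. That would matter if the table promised abolition of respiration, but it promises only a direction.

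Could something cancel or reverse the difference? Fresh mitochondria carry endogenous fuels, but these contribute to both chambers and dwindle under ADP stimulation. There is no second added substrate to take over. Uncoupling by a weak acid would do little to raise oxygen consumption when ADP is already saturating and electron supply is limiting. Acidification by 10 mM compound would be a real artefact, and the applicants have matched pH. Any off-target inhibition would push in the predicted direction.

Finally, feeding state and preparation quality will vary among the six mice. Each preparation serves as its own control, however, so these differences, like errors in the protein assay, should affect the size of the paired difference without changing its sign.

Submit the ranking as written, with inhibitor chambers below vehicle chambers, and keep the experiment unchanged. I am confident of the direction, which is all the table claims.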